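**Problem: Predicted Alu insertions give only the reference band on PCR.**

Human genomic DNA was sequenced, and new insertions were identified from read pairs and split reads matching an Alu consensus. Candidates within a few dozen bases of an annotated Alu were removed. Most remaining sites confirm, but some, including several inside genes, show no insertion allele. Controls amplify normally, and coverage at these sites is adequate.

**Likely causes:** Reads from 7SL RNA loci resemble Alu, their descendant, but their srpRNA classification escapes an Alu-only filter. Ordinary pairs reaching into reference Alus can also imply insertions hundreds of bases away.

**Remedy:**

1. Reject all candidates within 200 bp of a RepeatMasker 7SLRNA annotation.
2. Reject pair-only candidates within one measured library fragment length of a reference Alu.
3. Waive step 2 for long, uniquely anchored split reads, which are unaffected by fragment length.

These widths are provisional. Plot call density against distance from each annotation type, and extend them if an excess remains.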